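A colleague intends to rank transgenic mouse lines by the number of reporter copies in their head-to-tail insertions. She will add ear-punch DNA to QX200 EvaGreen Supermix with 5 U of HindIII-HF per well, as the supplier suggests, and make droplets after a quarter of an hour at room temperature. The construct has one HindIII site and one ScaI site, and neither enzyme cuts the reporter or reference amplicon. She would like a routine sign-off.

The enzyme needs changing. HindIII-HF works in its own buffer, but seemingly tolerates this supermix poorly at ambient temperature, and her incubation will leave most of the genomic DNA uncut. BamHI-HF has the same weakness. An unbroken reporter array travels into a single droplet, so she risks scoring a line with many copies as one with few.

ScaI-HF cuts under her conditions, and its site in the construct is placed to separate the copies. She should use 5.5 U per 22 µL, keeping the time and temperature as they are.

To verify the swap, she should treat about 140 ng of mouse DNA that way in 22 µL of 1× supermix and load it on agarose between undigested DNA and a ScaI-HF digest in the supplied buffer. The supermix lane is the one that matters, since neither a supplier's suggestion nor a good buffer digest establishes cutting in the PCR mix. It should smear like the digested control.

I would sign off on the ScaI-HF version after that gel and a ddPCR run with blanks and a fresh standard.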